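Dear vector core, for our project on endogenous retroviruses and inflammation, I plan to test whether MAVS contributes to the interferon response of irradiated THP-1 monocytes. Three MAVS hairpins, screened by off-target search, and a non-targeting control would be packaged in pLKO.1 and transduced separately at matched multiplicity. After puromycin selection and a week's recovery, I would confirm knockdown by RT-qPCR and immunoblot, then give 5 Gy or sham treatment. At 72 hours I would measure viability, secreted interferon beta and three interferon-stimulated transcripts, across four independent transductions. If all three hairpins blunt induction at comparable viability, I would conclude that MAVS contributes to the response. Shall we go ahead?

One concern with using lentiviral hairpins to study RNA sensing is that the tool can stimulate the pathway under test. Incoming vector and hairpin transcripts can both provoke interferon in THP-1 cells. Here, selection and a week's recovery should let the acute response subside, the non-targeting vector at matched multiplicity shares the same exposure, and sham samples would reveal a persistently raised baseline. Vector sensing is therefore unlikely to pass for a radiation-induced difference common to all three MAVS hairpins.

Off-target silencing could also blunt induction, and a sequence search cannot exclude every seed match. Three different hairpins are unlikely to share the same accident, however, especially with MAVS loss confirmed at the protein level. Independently transduced pools make integration effects similarly improbable. Radiation could reduce interferon output simply by killing cells, but the conclusion is explicitly conditional on comparable viability.

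Irradiation also activates cGAS and STING through micronuclei and leaked DNA, and THP-1 cells possess that pathway. This could leave a substantial response after knockdown, but it would not contradict a contribution from MAVS. Likewise, MAVS might act by maintaining basal interferon priming rather than by relaying a signal from newly expressed retroviral RNA. The proposed conclusion holds either way, because it names no ligand and claims no exclusive route. Secreted interferon beta may be low after 5 Gy, but the three transcripts provide a more sensitive readout, and 72 hours is reasonable for a response that develops over days.

The experiment should go ahead as planned. None of these risks seems large enough to justify a change, and consistent blunting at comparable viability would support, with good confidence, a contribution of MAVS to the interferon response in these cells.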